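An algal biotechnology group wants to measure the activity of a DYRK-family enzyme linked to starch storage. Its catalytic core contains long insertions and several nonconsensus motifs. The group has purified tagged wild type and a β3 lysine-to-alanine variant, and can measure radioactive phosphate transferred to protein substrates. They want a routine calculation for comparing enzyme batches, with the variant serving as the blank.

Start with what produces the counts. While product accumulates linearly, the signal is S = B + kEt, where B is background, k is activity per unit enzyme, E is enzyme amount and t is time.

At equal E and t, wild type gives W = B + A, where A = kEt. A mutant retaining a fraction f gives M = B + fA. Using it as the blank yields W − M = (1 − f)A.

This recovers A only when f is near zero. That is usually true of lysine mutants, but in a divergent DYRK f can be around one half, making every batch appear half as active as it is. Evidence for this is limited and gives no frequency, so f must be measured. A mock purification estimates B, giving:

Percentage activity = 100f = 100 × (M − mock) / (W − mock).

The procedure follows from these terms.

1. Build several candidates, since none guarantees a small f. Include the lysine variant, an activation-loop tyrosine-to-phenylalanine variant, a catalytic-aspartate variant and changes at atypical loop residues, including returns to consensus.
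2. Purify them in parallel with wild type and a mock sample from cells lacking the construct.
3. Screen generic substrates with wild type, then use a time course to find linear conditions.
4. Assay equal enzyme amounts together, with enough replicates to distinguish a twofold change. Keep detection unsaturated and plot everything on one linear scale.
5. Calculate each percentage, and choose a soluble, intact variant near background as the inactive control for batch testing.
6. Recheck residual activity on a native substrate when one is known, since f may depend on the substrate.

Starch phenotypes cannot supply f. Interference in cells may also depend on abundance and partner binding, so a half-active variant can dominate while a much weaker enzyme has no effect.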